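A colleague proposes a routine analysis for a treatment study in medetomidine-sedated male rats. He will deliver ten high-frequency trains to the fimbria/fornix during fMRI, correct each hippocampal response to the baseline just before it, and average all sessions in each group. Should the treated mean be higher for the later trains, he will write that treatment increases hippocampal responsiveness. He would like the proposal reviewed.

The proposal needs a step before averaging. In this preparation, the same stimulus yields a first hippocampal response that is sometimes brief and sometimes long-lasting. Long-lasting sessions have bigger late responses even after the correction he proposes, so an unequal share of them could produce his result with an inert treatment.

He should scale each stimulated-side dorsal hippocampal trace to its initial baseline and superimpose them. Working blind, he should record for every scan whether the first response recovers before the second train, then report the tallies by group.

His late measure can stay: 100 × (signal / baseline − 1), with a 12-second pre-train baseline, averaged over trains five to ten. Pooling stands if only one pattern appears, or wherever control sessions of both classes respond almost alike. In regions where they differ, or are too scarce to assess, he should compare treatments within a class. That option has no demonstrated advantage, sacrifices sessions, and can mislead if treatment alters the pattern, so the pooled result must accompany it.

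I recommend approval once these steps are written in.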